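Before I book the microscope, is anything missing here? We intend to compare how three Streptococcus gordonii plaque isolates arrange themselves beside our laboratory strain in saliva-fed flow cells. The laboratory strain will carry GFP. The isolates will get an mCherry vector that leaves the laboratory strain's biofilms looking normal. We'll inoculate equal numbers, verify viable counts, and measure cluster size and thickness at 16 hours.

Your confidence in that vector is borrowed from a different host. What an added component does can depend on the background receiving it, so a clean record in one need not carry over. And because all your plaque isolates are red, any clustering the vector provokes in them would read as a difference between fresh and domesticated bacteria. That's a plausible enough story that few would question it.

My reason for caution comes from S. mutans, in which the same mCherry construct can leave one isolate's structure intact and send another into aggregates. The observation is qualitative and has no established mechanism. I can't say that it extends to S. gordonii, but viable counts won't tell you, because they don't record where cells sit.

Make a green and a red version of every strain, and run them individually beside their unlabeled parents under your flow conditions. Apply the same third-color stain to all, and take five or more stacks per sample across at least three independent runs. A usable version should match its parent in coverage, cluster size and thickness, within the variation between replicates. Assemble each mixture from such versions, and try another vector or reporter wherever that leaves no pair.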